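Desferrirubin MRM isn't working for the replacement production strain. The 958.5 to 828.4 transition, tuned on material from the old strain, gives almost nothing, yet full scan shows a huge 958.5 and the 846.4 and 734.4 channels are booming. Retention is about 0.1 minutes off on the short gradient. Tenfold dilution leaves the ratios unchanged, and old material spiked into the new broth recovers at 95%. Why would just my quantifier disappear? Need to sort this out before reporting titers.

Your replacement strain is probably making desferrirhodin, the cis isomer of desferrirubin. Your 828.4 quantifier comes from loss of an internal hydroxyornithine (130.074 Da) with all three acyl groups retained, which is characteristic of the trans form. The cis isomer mainly sheds successive acyl groups (112.052 Da), funneling the signal into 846.4 and 734.4. The retention shift fits, while the dilution and spike results argue against saturation and suppression.

1. Run old material, new material and a 1:1 mixture on a shallow gradient, around 0.5% acetonitrile per minute through the elution region. Two peaks with different transition ratios would establish that the compounds differ. Check whether the new strain makes some of both.
2. Collect full product spectra at three collision energies. Expect mainly 846.4, 734.4 and 622.3 from desferrirhodin, and a richer spectrum with strong 828.4 and 716.3 from desferrirubin. A trace of 828.4 doesn't prove desferrirubin is present, since the cis isomer weakly loses acyl plus water. Separating that ion (828.410) from the trans ion (828.399) takes resolving power near 100,000.
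3. Confirm against authentic ferrirhodin after iron removal, or by NMR of the purified ligand if you can't get a standard.
4. Calibrate each isomer separately. Switching to 846.4 with the old curve would probably overstate the titer.

If numbers are urgent, saturate an aliquot with iron and use HPLC at 435 nm against ferrirubin, reporting the combined isomers as ferrirubin equivalents. Hold the desferrirubin titers and have the strain's identity checked, since production needs to know that it may be making a different product.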